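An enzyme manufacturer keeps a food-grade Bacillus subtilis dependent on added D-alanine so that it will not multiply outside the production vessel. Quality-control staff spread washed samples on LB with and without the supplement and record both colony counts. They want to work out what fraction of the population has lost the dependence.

Suppose N viable cells are plated, a fraction f have escaped, and each escapee forms a colony with probability s. Expected colonies equal Nfs, so colonies divided by N estimates fs. If poorly walled escapees lyse on LB, s falls below one, however often we replicate.

We therefore try to raise s. Plate the same samples additionally on brain-heart infusion agar with 10% sucrose and 5 mM magnesium sulfate, measuring N on supplemented plates of each medium. Confirm colonies on their source agar and adopt the larger quotient. The supporting evidence comes from E. coli, so only this pairing will show whether Bacillus behaves likewise.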